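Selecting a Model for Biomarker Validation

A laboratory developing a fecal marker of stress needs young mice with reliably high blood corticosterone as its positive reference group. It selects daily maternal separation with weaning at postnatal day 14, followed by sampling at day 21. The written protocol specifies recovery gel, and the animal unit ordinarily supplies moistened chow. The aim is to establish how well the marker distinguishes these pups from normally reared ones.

The food can decide whether this reference group is positive at all. Pups on moistened chow may have ordinary weights and corticosterone, making a sound marker appear useless. Recovery gel alone, when low in protein and lacking vitamins, tends to produce lighter pups with higher corticosterone, plausibly through malnutrition.

Because the evidence is narrow, first measure blood corticosterone in several litters per diet and in normally reared controls. Validate only against a confirmed rise. If that requires gel, set humane growth endpoints and label the reference group as combined separation and nutritional stress.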